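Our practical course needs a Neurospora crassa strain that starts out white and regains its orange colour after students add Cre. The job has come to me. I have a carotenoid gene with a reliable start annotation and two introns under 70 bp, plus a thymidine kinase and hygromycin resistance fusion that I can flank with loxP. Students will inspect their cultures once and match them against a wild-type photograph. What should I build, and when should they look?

The students need full orange, so I must design for the allele that remains after Cre. It will retain one 34 bp loxP plus any outside cloning bases. I could probably get white cultures by targeting either intron, but a scar in so small a space can seriously weaken the gene even if I spare the donor, branch point and acceptor. Successful students might see washed-out cultures and record failure. A scar just ahead of the coding sequence can be close to neutral, so that is my choice.

1. I will join the homology arms about 7 bp upstream of the start codon without losing any native sequence. The cassette will then stand between promoter and coding region.

2. I will place the fusion between directly repeated loxP sites and write down the excised sequence. I want minimal cloning remnants and an orientation that supplies no extra start codon.

3. I will purify a correctly targeted transformant, confirm it is white, treat its protoplasts with Cre protein and select on fluorodeoxyuridine. About 60 µg/L is a Fusarium graminearum dose, so it needs titrating for Neurospora. A sample without Cre will show the background.

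4. I will run PCR with two flanking primers and one inside the cassette, arranged to distinguish all three alleles. An excisant gives the wild-type length plus the scar, which tells it apart from surviving wild-type nuclei. Cassette and excised bands together suggest mixed nuclei and call for further purification.

5. I will grow several verified excisants, wild type and the white parent from equal inocula, recording when colour appears and how deep it gets. That will set the inspection day and the pass threshold.

This last step matters because the placement advice rests on little evidence and other laboratories have had mixed results. Faulty splicing is only a suspected cause, and my gene could be sensitive upstream too.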